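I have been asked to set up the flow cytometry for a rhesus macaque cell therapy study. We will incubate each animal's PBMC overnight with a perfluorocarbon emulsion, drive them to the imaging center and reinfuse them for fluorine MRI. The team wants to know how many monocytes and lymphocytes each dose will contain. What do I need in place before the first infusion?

My first thought is to multiply the viable cell count by the unlabeled frequencies. But with human PBMC, one overnight perfluorocarbon protocol involving transport leaves the measured CD11b+CD14+ fraction at about a tenth of that in unlabeled cultures, while viability hardly moves. I don't know whether macaque cells do this, so I need to look.

I'll split one animal's cells into labeled and unlabeled cultures, harvest them alike and send both on the drive. Each gets counting beads, a viability dye and macaque-reactive antibodies to CD45, CD11b, CD14, HLA-DR and CD64. Above all, I must count live monocytes without using CD14, since dim cells and missing cells both empty that gate.

For this first acquisition I'll borrow the cautious human figure: events needed = target ÷ (0.05 × unlabeled fraction).

If the counts agree, I'll confirm in more animals and proceed. If the labeled count is lower, I'll calculate doses from that yield. I'm booking the paired pilot before we set an infusion date.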